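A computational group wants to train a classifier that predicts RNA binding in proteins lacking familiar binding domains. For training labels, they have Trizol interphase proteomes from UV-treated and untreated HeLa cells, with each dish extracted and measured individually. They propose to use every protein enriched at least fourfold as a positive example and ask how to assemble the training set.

Write irradiated signal as CL = B + F₁ and control signal as nCL = F₀, where B is bound protein and F is free. Crosslinked complexes increase free-protein recovery, so F₁ exceeds F₀. Enrichment can therefore occur with B = 0, and the classifier would learn carryover.

Mixing equal amounts of SILAC-labeled irradiated and control cells before extraction makes F₁ = F₀. Then B = CL − nCL, and bound over free is (CL − nCL)/(2 × nCL). Rank new, pooled measurements by this ratio and abundance. Assign positive labels only where RNase strengthens the protein's normal-mass immunoblot band.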